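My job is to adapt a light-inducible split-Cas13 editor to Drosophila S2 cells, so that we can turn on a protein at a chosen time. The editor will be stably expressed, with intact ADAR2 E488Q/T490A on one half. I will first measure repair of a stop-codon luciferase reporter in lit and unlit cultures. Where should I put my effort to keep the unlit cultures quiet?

New guides are tempting, but they cannot stop unguided editing. This deaminase restores some reporter signal without a guide or Cas13. That is known from one reporter under transient overexpression, so I must check my stable fly lines. Guide and split site affect background too.

I'll compare the deaminase-bearing half, without a guide, against the complete editor in darkness at comparable deaminase expression. If it reproduces most of the leak, I'll compare deaminase variants lit and unlit. Quieter ones will cost induced signal, so I'll switch only if enough remains.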